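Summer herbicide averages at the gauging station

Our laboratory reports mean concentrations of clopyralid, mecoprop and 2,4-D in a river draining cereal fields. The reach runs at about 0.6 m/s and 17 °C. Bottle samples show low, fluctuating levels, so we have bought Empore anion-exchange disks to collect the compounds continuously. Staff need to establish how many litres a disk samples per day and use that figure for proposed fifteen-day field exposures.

The usual choice at low concentrations is to expose the disk directly for maximum uptake, but in this current it may start losing structural integrity around day seven. Later disks can be difficult to process at all, and cleaning the extract cannot rescue them.

1. Put a 0.2 µm polyethersulfone membrane over every calibration and field disk so that it lasts. Allow bare disks only for screens of one to four days. Their lifetime is not well characterised, so test spares at the station before making exceptions.
2. Clean the membranes overnight in methanol and rinse them. Activate the disks with acetone, methanol, water, 1 M sodium hydroxide and water, then store them wet.
3. Measure recovery by eluting dried, spiked disks with 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid may come off poorly, probably because it binds too tightly. Evaporate the acetic acid fully so that it cannot disturb methylation.
4. Run covered samplers in spiked river water, removing some at intervals. To hold the concentration steady, renew the water before about 10% is cleared, and assay both old and fresh water.
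5. Fit the collected mass to M(t) = M∞(1 − exp(−kt)) and calculate ln(2)/k for each herbicide. This half-time marks the approximate end of linear uptake.
6. Regress mass against time within that period. Divide the slope by the mean water concentration to obtain Rs, the litres sampled daily.
7. Set the retrieval date from the shortest half-time, which may be only six days despite the membrane. Allow longer only if including later points hardly moves the slope. Otherwise, split the fifteen days into shorter exposures, because flattening uptake biases the result low. Curvature alone is not evidence of nitrate competition.
8. Report the field mean as M/(Rs × t). Note disk condition and compare replicates to catch damaged samplers, expecting agreement within roughly a tenth.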